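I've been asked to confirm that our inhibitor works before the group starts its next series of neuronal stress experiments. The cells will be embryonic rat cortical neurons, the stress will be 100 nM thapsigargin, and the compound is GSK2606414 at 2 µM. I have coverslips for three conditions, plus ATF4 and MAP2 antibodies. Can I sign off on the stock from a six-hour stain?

I would hesitate with ISRIB, which can partly revive translation in these neurons while barely touching ATF4. Since that varies from lab to lab, I would have to check both outputs in our cultures.

But this is GSK2606414. At 2 µM, the PERK inhibitor strongly suppresses ATF4 in exactly this system, so the stain suits the job. I'll run vehicle, thapsigargin, and thapsigargin plus inhibitor, then quantify nuclear ATF4 in MAP2-positive cells. If stress raises it and the drug brings it well down, I'll approve the stock.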